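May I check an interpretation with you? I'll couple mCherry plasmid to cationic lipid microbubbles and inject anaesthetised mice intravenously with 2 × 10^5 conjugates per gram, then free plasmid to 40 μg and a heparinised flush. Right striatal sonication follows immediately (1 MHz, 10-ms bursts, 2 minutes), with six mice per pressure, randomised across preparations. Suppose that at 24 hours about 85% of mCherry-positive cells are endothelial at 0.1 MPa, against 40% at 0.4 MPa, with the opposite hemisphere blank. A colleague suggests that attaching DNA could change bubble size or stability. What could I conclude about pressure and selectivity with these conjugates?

The colleague's mechanism is reasonable. DNA binding changes the surface charge of a cationic shell and could alter aggregation, persistence or size, all of which affect how bubbles respond at 1 MHz. However, every mouse receives DNA-bearing conjugates, preparations are randomised across pressures, and sonication follows injection immediately. Any change caused by coupling is therefore shared by both groups. To create a fall from 85% to 40%, bubble properties would have to differ substantially and systematically between groups before sonication, and the design provides no evident route for that. Coupling could shift the pressure at which selectivity is lost relative to bare bubbles, but that is a separate comparison.

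A second consideration is that these percentages describe the composition of the transfected population. A lower endothelial share need not mean less endothelial transfection. For example, 85 endothelial cells among 100 positives and 200 among 500 would give exactly these results. Positive cells per tissue volume would be needed to compare yields, although the selectivity finding holds either way. The blank opposite hemisphere also shows that circulating conjugates and free plasmid give no detectable brain expression without sonication.

The supported conclusion is that, with these conjugates and this dosing protocol, pressure controls the cellular selectivity of expression at 24 hours. Transfection is predominantly endothelial at 0.1 MPa and substantially less selective at 0.4 MPa, where about 60% of positive cells are of other types. This fits gentle oscillation delivering DNA to the vessel lining and stronger oscillation allowing delivery beyond it, although barrier opening was not measured directly. Sizing the bubbles after coupling would help others reproduce the work or transfer the pressures to another formulation, but the conclusion does not depend on it.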